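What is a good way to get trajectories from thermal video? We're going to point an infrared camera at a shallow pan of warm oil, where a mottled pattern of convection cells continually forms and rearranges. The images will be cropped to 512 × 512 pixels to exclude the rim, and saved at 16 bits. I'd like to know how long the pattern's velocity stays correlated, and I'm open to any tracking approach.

Best answer: Consider first whether one piece of your image could be told from the others a moment later. When a scene is full of near copies, each of them evolving, software that compares small neighbourhoods can report movement that never occurred. The likely explanation is that it locks on to a different copy, which becomes easier the farther it is allowed to look.

Your convection cells could be such copies. Every switch between them would insert an unrelated step into a trajectory, weakening the correlation and making the motion seem to have a shorter memory. The problem is known on rippling water. Whether it affects your thermal images may depend on how much the cells change per frame, so treat my advice as something to verify.

Try Kanade-Lucas-Tomasi point tracking with a deliberately large window. On water, even the standard 31 pixels can be too small, and a reasonable start is 129 × 129 with just one pyramid level. Make sure that this covers several of your cells. When tracking forward and then back, accept points that return within about 8 pixels, as the 0.25 used for solid objects may remove most of them. Finally, process a short sequence at 129, 65 and 31 pixels, draw the paths over the video, and tally lost tracks and cell-to-cell hops. Choose a smaller window only if it adds no hops.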